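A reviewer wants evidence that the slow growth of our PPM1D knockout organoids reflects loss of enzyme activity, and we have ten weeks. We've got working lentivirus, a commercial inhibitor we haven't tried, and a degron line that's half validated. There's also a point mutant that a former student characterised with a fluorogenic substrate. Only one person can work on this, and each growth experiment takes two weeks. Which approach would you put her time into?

Put her time into lentiviral rescue, comparing wild-type PPM1D, a catalytic mutant and empty vector in the knockout, alongside parental organoids with empty vector. That directly tests whether growth needs activity. I'd shelve the degron, since removing the whole protein cannot answer that question.

The main risk is the student's mutant, because something that looks dead on a fluorogenic substrate can retain enough activity to rescue when overexpressed. Resequence it, include the widely used D314A if yours is different, and use a weak or inducible promoter to get matched, near-endogenous expression. Check activity in the organoids by blotting for p53 phospho-Ser15 and gamma-H2AX during recovery from DNA damage. A dead mutant should resemble the knockout.

Allow four weeks for cloning, selecting pools and blots, then four for three overlapping growth experiments from independent transductions. That leaves two spare. Use early passages, as slow cultures can be overtaken by cells that have lost p53 function.

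While the pools are being made, have her try the inhibitor on one plate. Assuming it is GSK2830371, use 0.1 to 10 µM on parental and knockout organoids, expecting only the parental ones to slow. It also lowers PPM1D protein, so it is supporting evidence, but it is your best fallback if the rescue stalls.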